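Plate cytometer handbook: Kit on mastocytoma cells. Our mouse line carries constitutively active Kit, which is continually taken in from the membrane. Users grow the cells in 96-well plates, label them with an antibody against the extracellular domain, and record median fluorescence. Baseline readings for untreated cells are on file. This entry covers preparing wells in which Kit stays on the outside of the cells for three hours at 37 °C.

1. Add 50 µM Pitstop 2 and 1 µg/mL filipin together for all three hours. Clathrin blockade alone appears to divert Kit into filipin-sensitive uptake, causing degradation within that time.
2. Include vehicle and single-drug wells. Evidence for rescue is thin and laboratories disagree, so test your line.
3. Read surface fluorescence on intact cells to establish location.
4. Blot parallel cultures, because cytometry does not resolve the mature form. Accept the plate only if surface staining is present and mature Kit (about 160 kDa), divided by a loading control, stays near the vehicle value.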